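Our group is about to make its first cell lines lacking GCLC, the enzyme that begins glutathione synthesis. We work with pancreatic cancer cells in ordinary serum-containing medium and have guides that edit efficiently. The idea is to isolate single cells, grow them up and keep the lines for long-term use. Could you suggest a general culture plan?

Build the plan around two supplements, present from single-cell isolation onward: 3 mM plain reduced glutathione and 100 µM β-mercaptoethanol. Dissolve the glutathione fresh in water, allowing 0.92 mg for each mL of medium, and dilute 55 mM β-mercaptoethanol 550-fold.

Guarding against ferroptosis sounds logical, but these cells are lost predominantly to apoptosis. Esterified glutathione is not a dependable way to restock them. Plain glutathione without its partner gives several days of convincing growth and then scarcely any clones, so judge media by colonies after 10–17 days.

Save the slow growers, and establish their status by sequencing and immunoblot. Their internal glutathione will remain low despite supplementation.

This does not hold in every lab's hands, so remove the supplements from a spare culture for 96 hours and monitor survival and BODIPY C11 oxidation, including a ferroptosis-positive control. Expect 20 µM Q-VD-OPh to help partly and 10 µM vitamin E to do nothing. If vitamin E instead rescues cells whose lipid peroxides are rising, your line also needs protection from ferroptosis.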